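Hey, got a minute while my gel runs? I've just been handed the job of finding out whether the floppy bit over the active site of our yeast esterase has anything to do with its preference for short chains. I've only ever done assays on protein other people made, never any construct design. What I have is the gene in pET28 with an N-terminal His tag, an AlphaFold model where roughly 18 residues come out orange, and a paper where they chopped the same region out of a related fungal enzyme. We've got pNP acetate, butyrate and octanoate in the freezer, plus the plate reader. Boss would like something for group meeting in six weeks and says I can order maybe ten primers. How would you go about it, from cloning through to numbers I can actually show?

I'd make three variants and compare their chain length preferences with wild type. Orange only means AlphaFold is unsure, so align with the fungal enzyme to choose boundaries, sparing the catalytic triad and oxyanion hole. Mark edge residues that are conserved or touch substrate in a related structure, since losing one can make the whole loop look important. Make your main deletion in the variable middle, keeping those residues, then a version replacing that middle with about four glycines and serines, and the paper's deletion. That takes six primers. If the paper's deletion removes a marked residue, use the other four to restore just that residue and, separately, change it to alanine in wild type.

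In weeks one and two, run inverse PCR with primers facing away from the deletion, putting any linker on their tails. Treat with kinase, ligase and DpnI, transform, and sequence two or three colonies each.

In weeks three and four, express everything in BL21(DE3) with kanamycin, using 250 mL cultures and 0.2 mM IPTG overnight at 18 °C. Purify on separate portions of nickel resin and desalt, because imidazole hydrolyses pNP esters. If a variant is insoluble, carry on with the others.

In week five, measure initial rates at 405 nm in phosphate at pH 7.5, using roughly 0.02 to 2 mM substrate in triplicate. Keep acetonitrile constant at a few percent, and include enzyme-free blanks and a nitrophenol standard curve. Octanoate clouds early, so use only clear wells.

Show kcat/Km for each substrate and the octanoate to acetate ratio. That ratio cancels differences in active enzyme concentration, so a shift is your evidence for changed preference. If only the paper's deletion and the alanine mutant shift, credit the edge residue.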